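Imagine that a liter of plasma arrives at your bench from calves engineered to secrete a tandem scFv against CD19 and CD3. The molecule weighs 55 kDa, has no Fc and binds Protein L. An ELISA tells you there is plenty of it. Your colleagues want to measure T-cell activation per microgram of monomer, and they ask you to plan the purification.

The standard plan is Protein L followed by gel filtration, and its weakness is that it trusts the chart saying bovine immunoglobulin won't bind. Your eluate can contain calf IgG, albumin–product complexes and a 50 kDa kappa species. Gel filtration won't separate fifty from fifty-five, so even a beautiful peak can be a mixture.

Now, why use Protein G on a molecule without an Fc? Because the IgG sticks and your molecule runs through.

Begin with a 50% saturated ammonium sulfate cut, redissolve the pellet and capture on Protein L. Neutralize the acid eluate, exchange into PBS at pH 7.2, and collect the Protein G flow-through. Calculate removal by ELISA as one minus the ratio of final to initial IgG mass. Expect around nine tenths, but the evidence is limited, so measure both removal and product recovery.

Next, run Superdex 200 and silver-stain about 500 ng per fraction on 8% gels. Light-chain dimers betray themselves by halving in size on reduction. Blot for product and albumin, reject the dimer shoulder, and pool the cleanest monomer. If kappa remains, test for interference using CD19-negative targets.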